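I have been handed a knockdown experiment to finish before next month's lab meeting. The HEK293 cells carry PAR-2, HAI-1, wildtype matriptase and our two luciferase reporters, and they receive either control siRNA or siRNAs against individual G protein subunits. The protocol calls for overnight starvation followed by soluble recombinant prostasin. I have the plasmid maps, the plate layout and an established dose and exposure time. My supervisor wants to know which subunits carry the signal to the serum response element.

I will be drawing conclusions from wells that fail to respond, so I should first ask whether the stimulus could produce a misleading blank. With soluble prostasin, that happens when matriptase is locked as a zymogen. R614Q looks dead with the added protein, yet performs about like wildtype when the cells also make active, membrane-anchored prostasin. If I had an activation-site mutant, I would cotransfect full-length prostasin.

My matriptase is wildtype, though, and the things I am varying lie downstream of the receptor. Soluble prostasin suits this job, and it lets me start stimulation after the knockdown has taken hold. I will follow the protocol as written.

First, I will plate equal cell numbers and use two independent siRNAs per subunit, so that an off-target effect is less likely to fool me. Plasmid amounts will stay constant, especially HAI-1, since it holds down constitutive signaling.

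Second, I will give every siRNA its own no-matriptase wells, filling out the DNA with empty vector. I will also set aside wells to verify protein depletion.

Third, I will starve the cells overnight, add prostasin or buffer for the established time, and measure both luciferases.

Fourth, I will take firefly over Renilla for each well and divide by the no-matriptase value for the same siRNA and treatment. I will look at raw Renilla counts too, because sick cells can distort a ratio.

Fifth, I will check that control-siRNA cells respond to prostasin, then compare the rise over buffer under each knockdown with theirs. The induction may be small, so I want independent transfections on separate days.

If both siRNAs deplete a subunit and reduce the response in healthy cells, I will report that it contributes. An unchanged response could reflect redundancy or residual protein, as in any knockdown. Nothing here calls for changing how I supply prostasin.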